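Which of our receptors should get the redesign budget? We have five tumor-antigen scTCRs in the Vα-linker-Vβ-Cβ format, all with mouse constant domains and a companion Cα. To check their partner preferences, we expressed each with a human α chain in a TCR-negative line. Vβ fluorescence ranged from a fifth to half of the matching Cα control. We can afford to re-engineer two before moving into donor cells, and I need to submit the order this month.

Most people would pick the two brightest, but that could spend the money on sound constructs. A lone α rescues nearly any receptor of this format because nothing competes for either chain. Your ranking may change once the normal partners are present.

Retest with several human α chains, including each parental α, and add a nonparental, full-length β from a different Vβ family. Using the scTCR's own Vβ fluorescence, calculate (with α and β − alone)/(with Cα − alone). Lower is better, although this index is unvalidated, so compare gaps with your replicate variation. Also check that multimer binding stays strong with α, β and Cα together.

Next, disable each scTCR with a CDR3α point mutation, confirming that with Cα it keeps surface expression and loses binding. Any binding recovered by adding intact parental α reveals Vα replacement.

Spend the budget where that recovery survives β and Cα and is confirmed in primary T cells. Try a disulfide between Vα and the linker's C-terminal end, which can reduce replacement, though Cα borrowing may remain.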